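Feed the enzyme outside when co-spray-drying it with its substrate

Alliinase and its small substrate, alliin, can be spray-dried together through a three-fluid nozzle so that unstable allicin forms on rehydration. It is tempting to shelter the enzyme in the inner channel. In maltodextrin at equal flows, however, that arrangement yields over a fifth less allicin than feeding the enzyme outside, which reaches the theoretical yield.

The enzyme-inside powder falls short because usable alliin is missing. Adding fresh enzyme after dissolution does not restore its yield. Alliinase also needs little shelter in maltodextrin, where it keeps nearly all its activity through mild conventional spray drying, although it loses half in mannitol.

A likely but unproven explanation is that alliin reacts during drying and the resulting allicin is lost, though outer-fed alliin could instead be lost without any enzyme reaction. Small alliin may diffuse inward and meet enzyme that is still wet and active in the core, whereas the large enzyme, fed outside, may stay at the surface that dries first.

Feed alliin inside and alliinase outside at 2.5 mL/min each. Using a 3% w/w maltodextrin carrier solution, a 120 °C inlet and an outlet no hotter than 50 °C works. With enzyme outside and a total feed of 5 mL/min, yield holds at inner-to-outer flow ratios from 1:9 to 9:1. Use alliin at 1–4% of carrier mass and an enzyme-to-substrate mass ratio near 1:10. A 1:1 ratio adds nothing, while 1:100 halves the yield for lack of enzyme.

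Store the powder sealed and dry. Even with enzyme fed outside, most of the yield disappears within a week at 25 °C and 75% relative humidity. Adding 10% leucine helps for the first week at lower humidity, but does worse than no leucine after four weeks at 53%.

To check a batch, dissolve it, wait an hour and compare the allicin with the maximum of 0.46 mg per mg of alliin. If it falls short, add fresh enzyme, which restores yield only if unconverted alliin remains.

The advantage over feeding enzyme inside isn't established for other enzyme-substrate pairs, carriers, dryers or temperatures, or at unequal flows. An enzyme easily damaged at the droplet surface may still need shelter. For alliinase and alliin, and as the starting point for similar pairs, put the substrate in the inner channel and the enzyme in the outer.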